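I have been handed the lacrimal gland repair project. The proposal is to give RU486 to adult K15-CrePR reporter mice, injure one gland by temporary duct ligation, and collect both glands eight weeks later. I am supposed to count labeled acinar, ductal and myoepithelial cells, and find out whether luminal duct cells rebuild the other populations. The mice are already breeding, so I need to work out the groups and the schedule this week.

I should find out which cells this driver labels in uninjured lacrimal glands before booking any surgery. In the paw sweat glands of adult mice, it marks myoepithelial cells along with luminal ones, even after just two days of RU486 with tdTomato. That does not tell me what happens in the lacrimal gland, but it gives me a good reason to look. If myoepithelial cells start out labeled, their ordinary division could make it seem that duct cells had replaced them.

Dosing on postnatal days 5–9 is said to confine the label to luminal cells in sweat glands. Labs do not all agree even for that tissue, so I will treat it as a candidate schedule and test it beside the proposed adult one.

First, I will use our actual reporter and intended dose in both pilot groups, each with vehicle controls in separate cages. I will collect the early group at day 22 and the adults at the planned time of surgery.

Next, I will stain for K8 together with smooth muscle actin, and use p63 to pick out basal cells. Acinar cells also express K8, so I need morphology and an acinar marker to separate them from ducts. I will count labeled cells in every compartment.

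A schedule is usable if it labels luminal duct cells well while leaving the other populations and the vehicle controls essentially blank. If it fails and the controls are clean, I will change the dose and retest, or find another driver. Labeled controls would mean retesting with a different reporter or driver.

After a pass, the study animals get no further RU486. I cannot assume that the restriction will hold for months, so vehicle mice will be aged, injured and stained alongside them. I will also examine the uninjured glands.

This week I will request the pilot animals and leave the ligations unscheduled.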